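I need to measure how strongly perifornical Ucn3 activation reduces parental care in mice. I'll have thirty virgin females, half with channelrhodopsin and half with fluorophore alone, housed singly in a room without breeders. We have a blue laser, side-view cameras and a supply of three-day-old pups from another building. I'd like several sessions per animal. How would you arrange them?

Repeated testing is awkward when taking the measurement also trains the subject. The animal that returns for session two has been changed by session one, and switching off a reversible tool doesn't undo that. Here each pup test is a lesson in parenting. Starting with the customary baseline would therefore pull your estimate towards zero, and counterbalancing would expose half the cohort to the same risk.

The specific danger is that a virgin whose first encounter is unstimulated can stay parental through later Ucn3 stimulation, probably because of what she has learned. The evidence is slim, but she only has one first encounter.

Keep your females pup-naive, with no familiarisation or screening, and accustom them to the room and tether alone. Run laser ON, OFF, ON at daily intervals, with identical light delivery in controls. Place two pups opposite the nest, allow five minutes from first snout contact, and remove them promptly, or immediately if one is bitten. Record pups retrieved, latency and time in the nest with pups, treating non-retrievers' latencies as censored.

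Analyse the group-by-session interaction. Controls should improve, while the stimulated females' deficit should emerge mainly in the second ON session, so carry on even if the first day looks unremarkable.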